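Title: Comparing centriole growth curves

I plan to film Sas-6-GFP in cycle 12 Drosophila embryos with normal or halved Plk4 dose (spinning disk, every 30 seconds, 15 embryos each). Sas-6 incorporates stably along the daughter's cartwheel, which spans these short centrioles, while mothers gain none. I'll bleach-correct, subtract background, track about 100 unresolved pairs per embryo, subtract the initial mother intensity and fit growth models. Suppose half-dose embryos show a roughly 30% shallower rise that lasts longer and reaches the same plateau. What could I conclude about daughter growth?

Let's start with what lets brightness stand in for length. The approach works for polymers whose subunits stay put and occupy the whole structure at a steady density. In vertebrate centrioles, Sas-6 marks only a proximal cartwheel and is later lost, so it would be a poor ruler. Here we have stable incorporation, a cartwheel spanning the daughter and a mother that gains nothing. We therefore don't need to resolve the pair, because subtracting the mother leaves the daughter's contribution.

Could halving Plk4 change the Sas-6 signal per unit length instead? We would need about 30% less to explain the slope, but that alone would lower the plateau by 30% too. To recover the same plateau, daughters would have to grow roughly 40% longer and cancel the deficit almost exactly. That is an unlikely coincidence for a structure with such regular packing.

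We might also wonder whether GFP maturation sets the apparent rate, since the cycle lasts only minutes. These embryos draw on a maternally supplied pool that has largely had time to mature, and any remaining dark fraction should be similar in both genotypes.

So we can conclude that daughters in half-dose embryos grow about 30% more slowly, for roughly 40% longer if the rise is near linear, and reach about the same final length, as reported by cartwheel Sas-6. Plk4 dose affects both the rate and the period of growth, with the changes compensating to preserve size. The curves alone don't tell us how that compensation works.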